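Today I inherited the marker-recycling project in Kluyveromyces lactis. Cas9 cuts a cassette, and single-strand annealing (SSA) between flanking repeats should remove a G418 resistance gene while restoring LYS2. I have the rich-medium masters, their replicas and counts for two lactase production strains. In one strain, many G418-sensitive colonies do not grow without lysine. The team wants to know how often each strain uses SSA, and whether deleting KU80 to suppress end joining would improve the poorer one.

I need to sequence the repaired locus in the G418-sensitive Lys− colonies before anyone deletes KU80. Their failure on a replica tells me only that they did not grow there. LYS2 could be fully restored but silent, or growth could be lagging, and blocking end joining would then address the wrong problem. The evidence for this is slim and from another yeast, so I cannot assume either answer.

I'll take 20 per strain from the masters, plus the parent and a Lys+ clone. Restored LYS2 lacking the insert counts as SSA. I'll write down end joining only when I can read that junction, and a blank PCR stays unresolved.

Calling the SSA share of tested colonies f, my estimate becomes (sensitive Lys+ + f × sensitive Lys−) / all colonies, adjusted for background without cutting. I'll put a binomial interval on f.

I also want to know whether the poorer strain is just slow. That takes qPCR of restored LYS2 over time, relative to each strain's late value, read beside its cutting curve. Finally, I'll restreak confirmed SSA clones without lysine and wait longer to see whether they recover.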